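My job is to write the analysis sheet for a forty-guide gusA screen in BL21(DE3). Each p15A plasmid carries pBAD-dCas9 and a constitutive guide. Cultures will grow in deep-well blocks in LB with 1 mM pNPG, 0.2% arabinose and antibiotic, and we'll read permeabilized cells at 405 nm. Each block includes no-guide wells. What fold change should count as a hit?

Any cutoff rests on the reference wells, and mine aren't untouched. If their conditions already push the signal the way a hit would, I'll be discounting real effects. I remember this from red-cell lysis assays: plain buffer can burst cells that added protein would probably have shielded, so subtracting the buffer reading hides a protein's weak activity.

My equivalent of that buffer is the arabinose. At 0.2% it holds GusA down even with glucuronide present, probably by catabolite repression. With so little activity left to remove, I'd discard good guides. Nor can I just swap references, because a sugar-free control would credit the guides with the sugar's work.

So the arabinose comes out of every well. Uninduced, this construct can supply enough dCas9 for roughly 100-fold knockdown. I'll request a three-hour pilot with a few promising guides and no-guide wells with and without pNPG. If the controls differ about 100-fold and good guides approach the lower one, I'll set the cutoff from the scatter under those conditions.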